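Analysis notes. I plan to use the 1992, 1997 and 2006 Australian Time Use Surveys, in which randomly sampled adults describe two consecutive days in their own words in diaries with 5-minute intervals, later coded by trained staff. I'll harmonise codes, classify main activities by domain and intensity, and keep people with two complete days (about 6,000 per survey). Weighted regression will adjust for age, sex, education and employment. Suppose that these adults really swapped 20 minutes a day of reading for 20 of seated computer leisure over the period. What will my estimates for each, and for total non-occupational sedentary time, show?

Let's draw two boxes, reading and computer leisure, inside a larger box for non-occupational sedentary time. We move 20 minutes from the first to the second, then ask whether anything between the person's day and our regression would lose them.

We might worry first that the instrument is behind the times. A fixed questionnaire written in 1992 could ask about books and omit computers, producing a false fall in sitting. But here people describe the whole day in their own words, so new activities get recorded. Coding could still scatter computer use among games, correspondence and general use, which is what our harmonisation needs to gather up. Even if a few minutes land under a neighbouring label, they will generally still be classed as sedentary. To distort the total, they would have to be dropped or coded as active or occupational, and there is little reason to expect much of that.

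Next, we count only main activities, so reading or browsing while watching television can go unseen. That lowers the absolute levels for those activities. To spoil the trend, though, much of the swapped time would have to be secondary, or switch between main and secondary status. Reading and seated computer use both tend to hold attention, and nothing here suggests a shift that large. Five-minute intervals are also fine enough for sessions of this kind.

Finally, can we see 20 minutes through the noise? With 6,000 people per survey and rough standard deviations of one hour for each activity and three hours for the total, standard errors for the changes are about one and three minutes, somewhat more after weighting and clustering.

So we should see reading down about 20 minutes a day, computer leisure up about 20, and total non-occupational sedentary time essentially unchanged, within several minutes of zero. That flat total would correctly reflect the substitution.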